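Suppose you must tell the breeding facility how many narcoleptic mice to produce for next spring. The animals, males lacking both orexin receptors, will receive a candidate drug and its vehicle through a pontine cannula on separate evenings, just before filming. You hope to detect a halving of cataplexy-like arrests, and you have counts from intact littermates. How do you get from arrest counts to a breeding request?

Let intact mice average b arrests per session, and let a fraction s remain after cannulation and vehicle. The control mean is v = sb. A drug that halves it leaves v/2.

With Poisson counts and k sessions per treatment, each mouse's average difference has mean v/2 and variance 1.5v/k. For 80% power at two-sided 5% significance, the number of mice is about eight times the variance divided by the squared difference:

n ≈ 48/(kv) = 48/(ksb).

Extra variability raises this number, but s can matter far more. Using littermate counts silently sets s to 1. Arrests stay frequent after intraperitoneal saline, yet pontine cannulation plus vehicle can, for unknown reasons, leave only about 5%. That figure rests on sparse counts, but it would multiply n by twenty.

Therefore measure v directly. Record four to six reliably affected mice before surgery, after recovery and after vehicle, ideally twice each. Base the breeding request on that v, and if it stays near zero, test suppression by another route.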